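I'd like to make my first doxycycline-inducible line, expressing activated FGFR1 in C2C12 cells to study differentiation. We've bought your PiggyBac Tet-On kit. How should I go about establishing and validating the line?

Start with a polyclonal pool, because C2C12 clones vary in differentiation. Cotransfect low-passage cells with your FGFR1 transposon and transposase at about 3:1, making an empty-vector line alongside. After 48 hours, select for 7 to 10 days at a dose set by a kill curve, typically 1 to 2 µg/ml if your marker is puromycin. Use tetracycline-free serum, stay below 70% confluence and freeze early.

Test 0 to 1,000 ng/ml doxycycline for 24 hours, blotting for FGFR1 and phospho-ERK in low serum, and choose the lowest effective dose.

Then differentiate both lines in 2% horse serum with and without doxycycline, refreshed every 48 hours, and stain for myosin heavy chain on day five. Expect induction to suppress differentiation. If uninduced FGFR1 cells also fuse poorly, suspect leakiness and screen clones.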